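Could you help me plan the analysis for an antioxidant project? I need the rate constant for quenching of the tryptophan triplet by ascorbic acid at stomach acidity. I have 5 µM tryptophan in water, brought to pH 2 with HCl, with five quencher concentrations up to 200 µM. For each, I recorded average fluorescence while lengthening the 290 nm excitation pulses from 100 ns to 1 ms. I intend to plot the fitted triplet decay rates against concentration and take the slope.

Remeasure before taking that slope. In unbuffered acid, tryptophan brightens over roughly 0.5–10 µs, apparently through slow, light-driven protonation changes. This masks the triplet relaxation, making every rate in your plot unreliable.

Remake all samples with 40 mM HEPES and titrate to pH 2. Although far outside its buffering range, it makes the brightening negligible, evidently by speeding proton exchange. Using quencher-free tryptophan at your highest irradiance, check that the curve stops changing as HEPES approaches 40 mM. Then fit the buffered curves and plot those decay rates against ascorbic acid concentration.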